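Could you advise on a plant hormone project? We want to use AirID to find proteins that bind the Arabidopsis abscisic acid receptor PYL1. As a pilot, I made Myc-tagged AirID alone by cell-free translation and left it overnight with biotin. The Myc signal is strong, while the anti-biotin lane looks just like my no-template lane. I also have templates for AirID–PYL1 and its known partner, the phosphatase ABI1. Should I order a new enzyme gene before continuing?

Calling this enzyme dead would mistake its normal appearance for failure. Working AirID without a bait yields no detectable biotin band of its own, although BioID and TurboID do. Your pilot establishes expression and leaves activity open, so hold the order and ask whether ABI1 gets labelled.

1. Translate AirID–PYL1 and ABI1, and locate both with tag antibodies. Make sure you can distinguish them, since the fusion itself can acquire biotin.
2. Mix them with abscisic acid for one hour at 26 °C. Supply 500 nM biotin and continue for three hours.
3. In parallel, omit the hormone, substitute unfused AirID, and substitute an unrelated protein for ABI1. Keep your no-template lane.
4. Probe for biotin and read the ABI1 position. Success means a clear band there, with the controls close to background.

Should ABI1 stay blank, incubate the enzyme with ATP, biotin and an AviTag protein of a different size, alongside an enzyme-free tube. Labelling of that substrate proves catalysis and directs you to binding, fusion orientation or lysine access. Only if that also fails should you suspect the enzyme or reagents.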